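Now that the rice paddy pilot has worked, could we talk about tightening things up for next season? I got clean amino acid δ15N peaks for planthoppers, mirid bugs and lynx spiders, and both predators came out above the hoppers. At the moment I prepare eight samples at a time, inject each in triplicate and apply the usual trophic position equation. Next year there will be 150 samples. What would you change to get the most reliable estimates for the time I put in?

I would switch to duplicate injections, spend the savings on baselines and adjust the equation for spiders. Clean peaks and the right ranking are encouraging, but the assumed constants probably limit your accuracy more than injection noise does. Duplicates save 150 runs, or roughly as many instrument hours. Confirm this by recalculating the pilot from the first two injections, and add a third in future only when Glu minus Phe disagrees by over 1‰.

The main risk in a paddy is mixing rice and algal food chains. Their conventional Glu minus Phe offsets are −8.4‰ and +3.4‰, so a predator getting a third of its amino acids through algae-fed midges reads about half a level too high on the rice equation. Collect rice, hoppers and emerging midges from each field on each date. Bulk δ13C or gut DNA can help show when aquatic prey matter.

Next, count the spider's own step separately. Spiders appear to add only about 1.9‰ rather than 7.6‰, so they can come out above the hoppers and still read about 0.75 of a level too low. Use 2 + (Glu − Phe − offset − 1.9)/7.6, with the offset weighted by diet, and keep the usual equation for the insects. The 1.9‰ is approximate, so check the steps if you can. Rear about five spiderlings on hoppers to at least five times their starting mass, and several pools of mirids on hopper eggs, then analyse them with their food. Use each measured value for that predator's own step. If you can't rear them, also report differences from the hoppers and show how positions change across plausible step sizes.

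Increase preparation batches to 16 or 20 if your block and blowdown allow, randomising taxa, fields and dates among them. Grind enough insect material now to take one aliquot through every batch, and inject a standard mixture every five or six runs. Store samples as dried hydrolysates in the freezer, and derivatise only what you can run that week.

In the field, favour independent plots over repeat samples from one plot, with three to five pools per taxon for each comparison. Keep life stages and spider sizes separate, and retain half of each homogenate so that a failed batch is recoverable.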